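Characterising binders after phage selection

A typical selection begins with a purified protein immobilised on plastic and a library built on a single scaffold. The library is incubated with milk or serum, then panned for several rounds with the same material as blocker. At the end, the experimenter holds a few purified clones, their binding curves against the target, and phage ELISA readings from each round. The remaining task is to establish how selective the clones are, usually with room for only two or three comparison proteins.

Give the first place to any relative of the target that occurs in the blocker. Such proteins are easily omitted because the library was depleted against them, but depletion does not guarantee that their binders are gone. A surviving clone can bind the relative as tightly as the target while ignoring an unrelated control.

1. List the proteins in every blocker used, and look for relatives by fold as well as sequence. Retinol-binding protein, for example, shares the lipocalin fold with milk β-lactoglobulin despite low sequence identity.
2. Compare phage ELISA signals from target-coated and blocker-only wells after each round. High background may reflect cross-reactive clones and makes the next step more urgent.
3. Test the purified homologue first, recording its source and form.
4. Add an unrelated protein encountered during selection, such as bovine serum albumin. If space permits, include a protein of similar charge to the target.
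5. Titrate homologue and target alike. For micromolar or somewhat tighter binders, use twofold steps from about 0.08 to 10 µM, extending downward if responses saturate. Test unrelated proteins at the top concentration.
6. Run the unselected parent scaffold against the whole panel to establish whether binding was acquired.
7. Report Kd(homologue)/Kd(target) for each clone, using one assay orientation and fitting model. A ratio near one means no discrimination. Any Kd above the highest tested concentration is approximate.

Homologue binding, with the parent and unrelated proteins negative, suggests a shared epitope. Binding to unrelated proteins suggests stickiness. If selectivity is inadequate, consider changing blocker and counter-selecting with purified homologue, then measure again. Remember that oligomeric binders on dense surfaces give apparent affinities that may change with orientation.

Evidence on how often depletion fails is scant, so check each clone directly. Where the blocker contains no relative, prioritise homologues in the intended samples.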